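At equal multiplicity of infection (MOI), THP-1 macrophages differentiated with phorbol ester (PMA), without LPS priming, take up substantially more of at least one Group A Streptococcus mutant lacking streptolysin O than of its wild type. Unopsonized, the mutant still induces less IL-1β. Serum opsonization raises its uptake further and brings the two strains' IL-1β release close together. Comparing only opsonized strains at equal MOI could lead you to dismiss a protein that contributes to release.

Extra uptake could be masking weaker induction per bacterium, but this is unproven, and serum could instead be altering signalling or the bacteria themselves. Opsonization can itself suppress IL-1β: in human macrophages, it greatly increases Francisella uptake yet lowers release. Nor does release always depend on uptake. In LPS-primed mouse macrophages, blocking uptake of unopsonized Group A Streptococcus leaves IL-1β unchanged.

1. By default, measure each strain's intracellular load and IL-1β induction with and without opsonization. One workable recipe is to grow bacteria to log phase with or without 1:200 pooled human serum, infect at MOI 10 for 30 minutes, and add 100 µg/mL penicillin plus 50 µg/mL gentamicin for 1 hour. To measure load, wash the cells four times, lyse them in 0.025% Triton and plate the lysate.

2. Keep parallel wells in antibiotics for longer, then collect their supernatant for IL-1β. Plate their lysates too, since survival can also differ between strains. Colony counts reflect early killing as well as uptake. You can confirm uptake by staining bacteria in different colours before and after permeabilization.

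3. If loads differ, repeat both strains under each opsonization condition with cytochalasin D or vehicle, and verify the uptake block by plating or staining. If IL-1β is unchanged, do not attribute the result to uptake. If it falls, uptake is a credible contributor, although activity per bacterium remains unknown. Alternatively, titrate the inocula and compare IL-1β at matched intracellular loads. A deficit that then reappears in the opsonized mutant supports masking, although matching makes extracellular exposure unequal.

Extra uptake does not accompany every deletion: at least one mutant lacking M1 protein is ingested like wild type. With other mutants, species or macrophages, measure the loads before interpreting release. If loads and survival match, report the comparison as made at comparable load. If they differ, attribute equal or unequal release to uptake only with support from a verified block in both strains or a comparison at matched loads. Without either, report release at equal input and leave the protein's contribution unresolved, even if the mutant shows a deficit without opsonization.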